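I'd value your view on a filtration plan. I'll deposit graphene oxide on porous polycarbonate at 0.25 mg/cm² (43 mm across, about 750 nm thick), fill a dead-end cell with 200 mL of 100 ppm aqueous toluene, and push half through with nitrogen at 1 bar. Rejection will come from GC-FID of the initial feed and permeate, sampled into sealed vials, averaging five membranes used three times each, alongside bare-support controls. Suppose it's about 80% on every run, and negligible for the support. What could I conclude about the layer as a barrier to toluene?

What strikes me is how little graphene oxide there is compared with the toluene. A 43 mm circle is about 14.5 cm², so the layer weighs roughly 3.6 mg. Toluene can stack on its aromatic patches, so could it simply be soaking the solute up?

The 100 mL you push through starts with 10 mg of toluene, and 80% removal leaves 8 mg to account for. That is over twice the layer's own mass in one run, and between six and seven times its mass over three. Even a generous capacity of a few hundred milligrams per gram would hold only about 1 mg in total. An adsorbent that small would also fill early and lose performance, whereas your figure holds on reuse. So adsorption is far too small to explain it, and the controls rule out the support.

You could conclude that the layer is a real, reproducible partial barrier, giving about 80% observed rejection of 100 ppm toluene at 1 bar and 50% recovery, sustained over three uses.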